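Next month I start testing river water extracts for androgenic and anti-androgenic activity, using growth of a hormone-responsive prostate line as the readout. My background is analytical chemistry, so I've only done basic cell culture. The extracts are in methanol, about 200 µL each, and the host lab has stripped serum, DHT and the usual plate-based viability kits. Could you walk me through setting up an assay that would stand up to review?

I'd use authenticated, mycoplasma-free LNCaP in phenol red-free RPMI with 5% stripped serum. Seed 5,000 cells per poly-D-lysine-coated 96-well, wait 48 hours, then dose for six days, refreshing halfway. Practise until DHT curves (0.001 to 10 nM) are reproducible.

Test extract dilutions alone for agonism and with half-maximal DHT for antagonism. Hold methanol at 0.1%, or exchange into DMSO to concentrate. Include solvent, procedural blank, spiked recovery and enzalutamide controls, with triplicates in three independent runs.

Read DNA content, since extracts can distort metabolic kits. In stripped serum, even your enzalutamide control can raise the resazurin (alamarBlue) signal per cell and mimic growth, which cell-free blanks won't reveal. Confirm agonists by enzalutamide blockade, and separate antagonism from toxicity by rescue with excess DHT. Report DHT or enzalutamide equivalents with detection limits.

LNCaP's mutant receptor also responds to oestrogens and progestins, so reserve extract for confirmation in a reporter assay such as AR-EcoScreen.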